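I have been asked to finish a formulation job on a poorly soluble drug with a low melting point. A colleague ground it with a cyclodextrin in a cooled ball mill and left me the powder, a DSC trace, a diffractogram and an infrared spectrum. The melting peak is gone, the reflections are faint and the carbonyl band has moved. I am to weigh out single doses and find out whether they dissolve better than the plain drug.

Before I weigh anything, I need to know how much intact drug is in this powder. Ball impacts produce local heat and shear that jar cooling cannot eliminate, and a fragile compound may lose a third or more in a short run. A depleted powder could give all three of these traces, so they prove neither integrity nor inclusion.

I will extract several portions and assay them by HPLC, with an unmilled blend to check the extraction. Intact drug mass divided by powder mass gives the measured loading. Dividing that by the recipe loading, allowing for moisture, gives recovery. If it is low, I will extract for longer and assay rinses of the jar and balls before blaming degradation.

Each portion must weigh the target dose divided by the measured loading, or missing drug will look like incomplete dissolution. Afterwards, dissolved and undissolved drug should add up to that dose.

A large loss would send me to spray-drying or freeze-drying, compared by recovery. This drug may tolerate milling well, but only the assay can tell me.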